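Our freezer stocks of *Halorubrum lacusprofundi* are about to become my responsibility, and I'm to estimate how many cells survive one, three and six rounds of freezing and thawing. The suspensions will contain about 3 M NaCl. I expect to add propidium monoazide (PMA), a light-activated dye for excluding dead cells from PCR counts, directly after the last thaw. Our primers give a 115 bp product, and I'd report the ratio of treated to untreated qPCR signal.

That ratio comes from whatever DNA escapes the dye, whether protected inside intact cells or simply missed. With heat-killed *Halobacterium salinarum* R1 in brine, plenty is missed and low survival reads too high. I have another species and another kind of injury, so I can't assume the same, but it would make ruined stocks look usable.

I'll first test fresh and heat-killed cells in my medium, with and without PMA. If the dye delays the killed signal by ten cycles or more and leaves the fresh signal alone, the protocol stays.

If suppression is weaker, my first attempt will be what works for R1: 2 M NaCl, 25 mM KCl and 15% sucrose, then 5 mM EDTA for 10 minutes before 50 µM PMA and light, with a 579 bp target. R1 requires both EDTA and that long target despite the lowered salt.

I'll compare live/dead staining before and after the buffer and EDTA, and plate some thawed cells, since freezing might kill without opening membranes. Once the controls pass and the plates agree, I'll run the series.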